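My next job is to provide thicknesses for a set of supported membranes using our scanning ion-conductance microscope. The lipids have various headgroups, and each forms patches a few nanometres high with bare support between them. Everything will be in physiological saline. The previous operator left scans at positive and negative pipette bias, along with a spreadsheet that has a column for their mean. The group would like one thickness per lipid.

What lies on each side of these steps? Lipid and support will generally differ in charge, so the pipette will stop at different distances from them. That gap is greatest near neutrality and narrows with either sign of charge. Flipping the bias only mirrors the curve, roughly, so the mean column can be off by nanometres, and differently for each headgroup.

I will first hunt for stacked patches. A step from a lipid onto the same lipid has equal gaps on both sides and gives thickness directly. It should disappear when I subtract the two polarities, which I can check.

Where there are no stacks, I will book the atomic force microscope and image at about 100 pN. Failing that, I must simulate standoff for our pipette, obtain the support's charge from approach curves at both biases, and subtract the lipid-minus-support standoff from the raw height. The lipid's charge comes from the height difference between polarities, which tracks charge contrast almost linearly.

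That route has little validation, so I will label its results as estimates and keep both raw heights beside them.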